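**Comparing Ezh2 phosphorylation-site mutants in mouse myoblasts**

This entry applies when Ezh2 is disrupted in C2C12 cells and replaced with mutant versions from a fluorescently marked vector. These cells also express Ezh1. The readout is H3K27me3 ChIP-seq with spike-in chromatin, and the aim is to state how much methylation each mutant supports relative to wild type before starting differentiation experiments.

1. **Build a catalytically dead rescue to define 0%.** This choice matters most. EZH1 protein can increase after EZH2 loss and decline when EZH2 is restored, whether or not it is active, possibly because the two compete for PRC2 partners. An empty-vector zero then removes background that rescued cells do not have. Weak mutants look dead, and dead ones score below zero and can be mistaken for dominant negatives. Use an active-site substitution clear of binding surfaces, checking mouse isoform numbering.

2. **Prepare every arm together in bulk cells.** Include wild type, dead, mutants, empty vector and a control guide, so that all have the same time to lose or regain the mark.

3. **Sort for matched, near-endogenous expression.** Otherwise dose differences will look like activity differences. Sorting on day 7 and harvesting on day 14 is a starting schedule to adapt.

4. **Verify every protein by western blot and co-immunoprecipitation.** Include the dead construct, since it is a valid zero only if it expresses and assembles.

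5. **Blot EZH1 in all arms.** Similar levels across rescues support a shared background. Compare any unstable or non-assembling mutant with empty vector and flag it, because elevated EZH1 could pass for partial activity.

6. **Measure S, the spike-in-normalized signal over fixed target regions.** Wild-type rescue should resemble control-guide cells, so that 100% represents normal function.

7. **Score within each independent replicate.** Use activity (%) = 100 × (S_mutant − S_dead)/(S_WT − S_dead), which keeps batch differences out of the comparison.

8. **Place empty vector on the same scale.** Evidence for the offset is limited, correlative and not from myoblasts. A positive value does not mean the knockout failed, and a value of zero means either baseline serves.

9. **Interpret zero scores cautiously.** A mutant that cannot engage nucleosomes may still methylate free histones.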